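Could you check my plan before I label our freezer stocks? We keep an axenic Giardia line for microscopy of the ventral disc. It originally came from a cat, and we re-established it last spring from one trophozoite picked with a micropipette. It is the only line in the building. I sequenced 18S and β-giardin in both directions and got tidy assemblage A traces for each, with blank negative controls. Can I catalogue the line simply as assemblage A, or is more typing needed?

You can catalogue it as assemblage A with the data you have.

Agreement between these two loci can mislead when the DNA comes from a population of parasites, as it does in a stool extract. An animal may harbour several assemblages, and both primer sets may amplify one while passing over another, particularly B. Your culture descends from a single trophozoite, and there is no other line nearby to contaminate it. Whatever else the cat carried was left behind at cloning, so the primers have no mixture to choose from.

Finish the identification in the ordinary way. Trim the poor ends of the reads, build a consensus for each locus from the two directions, and align it with reference sequences to confirm the diagnostic positions. Then record the assemblage with the passage number, cloning date and primers, and archive the chromatograms beside the entry.

Word the record as a description of this clone, since it does not describe the cat's whole infection. Extra assays to search the culture for a second assemblage are unnecessary.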